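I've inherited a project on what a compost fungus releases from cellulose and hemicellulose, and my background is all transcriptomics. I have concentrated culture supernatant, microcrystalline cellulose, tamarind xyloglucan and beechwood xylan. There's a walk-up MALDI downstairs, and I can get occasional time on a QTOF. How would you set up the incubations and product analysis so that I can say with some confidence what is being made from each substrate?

I'd run small time courses, screen them by MALDI, and save the QTOF for representative samples. Mass gives you size and composition, but identity needs standards or diagnostic enzymes.

First exchange the supernatant into 25 mM ammonium acetate, pH 5.5, to remove medium sugars. Use a 10 kDa polyethersulfone filter, since cellulases attack cellulose membranes.

Set up triplicate 200 µL reactions with 10 mg/mL washed cellulose or 2 mg/mL hemicellulose and about 50 µg/mL protein. Shake at 40 °C, or 50 °C for a thermophile, and sample at 0, 15 minutes, and 1, 4 and 24 hours. Boil for ten minutes and spin. Include substrate alone, supernatant alone, boiled supernatant with substrate, and a commercial enzyme digest. Run a parallel set with 1 mM ascorbate and plenty of headspace to reveal lytic polysaccharide monooxygenases.

Spot 1 µL with 1 µL of DHB matrix (10 mg/mL in 30% acetonitrile, with 1 mM NaCl), and use positive reflector mode. Expect these sodium adducts:

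- Cellulose should give mainly glucose and cellobiose (m/z 203 and 365), with longer products 162 apart.
- Xyloglucan typically gives 1085, 1247 and 1409, which shift downward as side chains are trimmed.
- Xylan gives a ladder spaced by 132, plus another 190 higher carrying methylglucuronic acid.

Ascorbate-dependent peaks at minus 2 or plus 16 suggest oxidation, but potassium adducts also sit 16 above sodium adducts, and routine MALDI can't resolve the two. Run the QTOF in negative mode, where the potassium difference disappears but an extra oxygen still adds 15.995 to the deprotonated ion. Use a porous graphitic carbon column to separate isomers, and compare retention and fragmentation with purchased oligosaccharides.

MALDI is poor below about m/z 500, and its peak heights aren't concentrations, so an excellent cellulase can look inactive. Run a reducing sugar assay such as PAHBAH and silica TLC alongside, or borrow HPAEC-PAD time if you need individual amounts. If you see only monosaccharides, dilute the enzyme tenfold to catch the intermediates.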